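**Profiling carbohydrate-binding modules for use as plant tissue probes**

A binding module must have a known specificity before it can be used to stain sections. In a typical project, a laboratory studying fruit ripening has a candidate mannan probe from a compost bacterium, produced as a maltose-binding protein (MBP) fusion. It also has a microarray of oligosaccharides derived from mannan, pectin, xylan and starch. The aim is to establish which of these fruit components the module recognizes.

Screen the fusion in 10 mM maltotriose, allowing 15 minutes of preincubation, and include 1 mM maltotriose in each wash. Separate antibody solutions should contain the competitor as well.

The purpose is to keep MBP off the starch oligosaccharides, where it would make a selective probe appear cross-reactive. Maltose is the intuitive choice, yet even at 10 mM it can leave signal on maltotriose and longer chains. These hold the tag more firmly than maltose does, probably helped by their dense presentation. Free maltotriose has about six times the affinity of maltose and is correspondingly harder to displace.

The concentrations have not been optimized, particularly for washing. Validate them with equimolar MBP, detected identically with an antibody that tolerates bound sugar. Its starch signals should be present without competitor and absent with it. A valid hit appears in every replicate and is missing from this blocked control.

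Because maltotriose could also mask the module's own affinity for starch, retest with another tag before declaring the probe suitable for starchy fruit.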